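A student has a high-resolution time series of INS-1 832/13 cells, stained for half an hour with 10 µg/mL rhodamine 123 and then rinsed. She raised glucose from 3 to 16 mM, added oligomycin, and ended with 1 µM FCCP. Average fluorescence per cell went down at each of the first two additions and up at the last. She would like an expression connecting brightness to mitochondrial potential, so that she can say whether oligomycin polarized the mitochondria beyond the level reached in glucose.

The telling detail is that her cell averages include mitochondrial light during an oligomycin addition. To see why this matters, start with the dye.

After rinsing, a cell holds a roughly fixed amount Q. At equilibrium, with free cytosolic concentration c and potential magnitude ψ,

Q = c[a + b exp(Fψ/RT)],

where a and b are the effective cytosolic and matrix volumes, including binding, and RT/F is about 27 mV. Thus c falls as ψ grows.

The camera records W = M + C, the sum of mitochondrial and cytosolic light. C is proportional to c, while self-quenching supposedly fixes M. Only under that assumption does ΔW equal ΔC. In general, writing r = M/C,

ΔW/W = [r(ΔM/M) + ΔC/C]/(r + 1).

Here r is at least 10. Taking r = 10, halving C lowers W by about 4.5%, and so does dimming M by just 5%. Oligomycin can cause such dimming in insulinoma cells without hyperpolarizing them. Repetition, rescaling and a good FCCP response cannot separate the two terms.

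She therefore needs a measurement with no M in it. Nuclear dye follows cytosolic dye, which leads to this procedure:

1. Apply a spatial high-pass filter that keeps mitochondria and rejects diffuse light. This gives a readout of M.
2. Project the filtered series by its maximum over time, and draw nuclear regions that avoid every position mitochondria occupied.
3. Measure their intensity N in the unfiltered frames. With background B, (N − B)/(N₀ − B₀) ≈ c/c₀, where zero denotes baseline.
4. Verify that FCCP raises this ratio.
5. Compare it with M and W. A nuclear fall supports hyperpolarization, whereas falling M and W with a steady nucleus does not.

Since a, b and the starting potential are unknown, the answer is semiquantitative. Millivolts require a separate, calibrated experiment with nonquenching TMRM.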